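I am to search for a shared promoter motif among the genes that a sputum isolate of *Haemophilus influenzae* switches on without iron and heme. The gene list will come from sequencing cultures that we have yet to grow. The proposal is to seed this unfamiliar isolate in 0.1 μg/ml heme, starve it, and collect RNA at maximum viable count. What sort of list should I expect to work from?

My motif can only be as good as the list, and the list may be noisy. Some strains seeded this lean already give erratic RNA yields at maximum count, with only a mild decline afterward to warn me. I could miss real targets and feed false ones into the search.

Before we pay for sequencing, I'll ask for three independent cultures seeded at 0.1 μg/ml heme and three at 2 μg/ml. At each sampling time I need RNA yield, spike-in recovery, and *hitA* normalized to *gyrA*, against a replete control. I also need half-hourly counts running at least 40 minutes beyond the last collection. If the spike-in varies, we fix the extraction or increase the input first.

In sensitive strains, 2 μg/ml keeps cells viable and transcripts consistent, with regulation still evident. It may also soften starvation, so I should be ready for a shorter list. I'll keep 0.1 μg/ml if it gives consistent RNA and clear regulation, and otherwise build my list from cultures seeded at 2 μg/ml.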